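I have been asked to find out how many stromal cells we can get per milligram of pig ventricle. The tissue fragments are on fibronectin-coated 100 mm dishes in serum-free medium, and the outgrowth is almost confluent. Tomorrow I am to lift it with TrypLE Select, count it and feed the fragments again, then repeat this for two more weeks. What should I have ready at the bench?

I need extra fibronectin. My second and third counts depend on the dish staying adhesive, and about seven minutes of TrypLE may be enough to remove the coating. There is no serum here to replace it, and I cannot rely on matrix the cells have deposited. If I only rinse and feed, cells could keep emerging but clump or crawl back, and I would underestimate what the tissue can give.

After each collection, then, I will gently rinse out the enzyme and cover the dish and fragments with about 5 mL of 10 µg/mL fibronectin in saline. After 30 minutes at 37°C, I will exchange that for complete medium. Over the next few days I want to see flat cells moving outward. Clumps beside bare plastic would make me suspect the surface first.

The evidence is thin and comes from human atrium, with coating loss only inferred. For pig tissue, I will keep some mass-matched dishes from each animal on plain refeeding and compare viable cells per milligram and second-to-first harvest ratios.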